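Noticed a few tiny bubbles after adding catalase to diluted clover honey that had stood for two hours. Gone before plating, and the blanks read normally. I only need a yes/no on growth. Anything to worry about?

No, that's expected. Diluting clover honey lets its glucose oxidase make hydrogen peroxide, which built up over the two hours, and the catalase broke it down into water and oxygen. Bubbles only interfere if they are in the wells when you read, so with normal blanks you can score growth as usual, provided the honey-free control grew.

Next time, add catalase as you dilute and keep the standing time consistent, since it affects how much peroxide any untreated wells start with.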